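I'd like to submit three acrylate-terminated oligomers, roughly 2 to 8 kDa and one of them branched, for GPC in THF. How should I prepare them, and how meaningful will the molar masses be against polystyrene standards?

Dry off residual solvent without heating and supply about 10 mg of each in amber vials. If submitting solutions, dissolve at 2 to 3 mg/mL in the facility's THF for a few hours in the dark, then pass through 0.2 µm PTFE filters. A clogging filter suggests gel, which the measurement will miss. Mention any inhibitor or amine content, and request columns suited to low masses.

Polystyrene equivalent masses are good for comparing similar linear oligomers, but can be off by tens of percent, sometimes twofold. The branched one will read lower than a linear equivalent because it is more compact.

For stoichiometry, use proton NMR with an internal standard to measure acrylate per gram. For true masses, ask about viscometry with universal calibration, since light scattering is weak near 2 kDa.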